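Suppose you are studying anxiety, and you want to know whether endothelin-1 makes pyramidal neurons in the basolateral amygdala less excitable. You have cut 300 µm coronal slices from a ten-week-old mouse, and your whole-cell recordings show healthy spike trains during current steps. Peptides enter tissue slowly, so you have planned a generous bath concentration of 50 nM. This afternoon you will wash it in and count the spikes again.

A brain slice still contains blood vessels, and they can still contract. At 1 nM or more, endothelin-1 constricts them, recordings become unstable, probably because the tissue moves, and spikes vanish. Your 50 nM could give you a silent cell without telling you anything about its receptors. Would a control rescue you? Vehicle constricts nothing, and antagonists protect the vessels too, so an artifact would pass both tests.

Let the vessels choose your dose. Make a 100 nM dilution, and add 25, 50 or 100 µL to 50 mL of bath solution for 50, 100 or 200 pM. Take a fresh slice each time, and image a large vessel near your pipette before and during application. Keep the highest dose that leaves the vessel unchanged and series resistance within 15% of baseline for 30 minutes. Then count spikes against time-matched vehicle controls.

Expect to settle near 200 pM, where cells fire less but still spike when driven. That boundary rests on limited observations, so check it yourself, and never cross it for a bigger effect.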